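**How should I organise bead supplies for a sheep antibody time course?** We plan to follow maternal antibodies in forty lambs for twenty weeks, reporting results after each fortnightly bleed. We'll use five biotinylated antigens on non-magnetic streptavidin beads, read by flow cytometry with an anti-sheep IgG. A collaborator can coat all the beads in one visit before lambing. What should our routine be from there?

**Best answer:** Think about the gap between making your reagent and last using it. Proteins and their complexes keep shifting during storage, so progressively less remains in the starting form. In stored plasma, for example, apolipoprotein F slips off its cholesterol-carrying particles over months, even deep-frozen, and the bound amount is underestimated.

Your antigens face a twenty-week wait. On magnetic Luminex beads, weeks at 4°C can send signals up or down, particularly for biotinylated antigens, probably because the proteins are unstable. For your beads that's only a suspicion, but it would make maternal antibody seem to fade too slowly or too quickly.

The magnetic kind survives a single freeze-thaw in normal storage buffer, so I'd freeze one-run aliquots at −80°C immediately after coating and blocking. Use PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. Pilot your bead type before the visit by comparing beads frozen for 24 hours with refrigerated ones, using triplicate dilutions of positive ewe serum. Every antigen's curves should overlap. The customary six-month frozen limit rests on limited experience, so put freshly thawed control serum on each plate, and investigate rises as well as falls.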